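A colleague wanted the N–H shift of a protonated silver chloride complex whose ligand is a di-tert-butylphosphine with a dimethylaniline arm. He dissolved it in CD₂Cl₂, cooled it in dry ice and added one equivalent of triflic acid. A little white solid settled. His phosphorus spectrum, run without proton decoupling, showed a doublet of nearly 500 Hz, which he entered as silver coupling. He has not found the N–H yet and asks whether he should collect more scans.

More scans are unlikely to help. The solid is probably AgCl, and the doublet probably belongs to ligand protonated at phosphorus. One-bond P–H coupling almost matches the Ag–P coupling of the desired product. He should turn on proton decoupling: collapse to a singlet, together with a wide doublet around 6–7 ppm in the proton spectrum, means the silver has gone.

The essential change is to use HCl. Triflate does nothing to stop labile silver from precipitating, even in the cold, and HBF₄, though untested, probably shares the fault. Added chloride seems to bind the metal, giving a soluble zwitterion with an ammonium group and a phosphine-bound silver dichloride unit.

He should begin again with about 10 mg in CD₂Cl₂ and record baseline spectra at −70 °C. In a dry ice bath, he should add 0.25 µL of 4 M HCl in dioxane per µmol of complex, which is one equivalent. A little concentrated aqueous acid is also acceptable. The tube then goes cold into the probe at −70 °C, where conversion may prove incomplete.

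A featureless phosphorus signal at this stage does not mean failure. Raising the temperature to −60 °C and then −50 °C should bring out a broad doublet. He should stop there, since decomposition can begin just above that range.

Success means an upfield doublet that persists under proton decoupling, with about three quarters of the original silver coupling. The N–H should lie near 10 ppm and give a ¹H–¹⁵N HSQC correlation, while the N-methyl signal moves downfield by about 1 ppm. Stepped ¹⁰⁹Ag decoupling, if available, can test for the downfield silver shift expected of a dichloride.

The precedent covers only one ligand, so he must check his sample's stability at each temperature. He should describe the product as best assigned to the zwitterion, since that identification depends on calculations.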